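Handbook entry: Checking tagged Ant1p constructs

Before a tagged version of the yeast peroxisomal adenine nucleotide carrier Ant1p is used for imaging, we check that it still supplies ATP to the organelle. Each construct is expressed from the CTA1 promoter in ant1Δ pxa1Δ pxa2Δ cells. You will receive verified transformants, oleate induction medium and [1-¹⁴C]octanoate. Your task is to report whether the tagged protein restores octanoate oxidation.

Oleate can hide ATP uptake when the test protein readily transports oleoyl-CoA, which appears to compete with ATP. ABCD2 and ABCD3 therefore need ethanol medium without fatty acids. Ant1p is a nucleotide carrier that does not transport acyl-CoA, so use the standard oleate induction.

1. Include untagged Ant1p and empty vector. They define full rescue and background, which is roughly a tenth of wild-type activity in this host.
2. Preculture all strains for at least 24 hours in selective medium with 0.5% glucose. Selection maintains the plasmids, and low glucose eases the switch to induction.
3. Transfer the cells to oleate medium and grow them overnight at 28°C. This induces peroxisomes and the β-oxidation enzymes needed for the readout.
4. Wash the cells and resuspend them to an OD600 of 1 in 9 g/L NaCl without glucose. This removes the medium and equalizes the input.
5. Dilute tenfold into saline with 50 mM MES at pH 6 and 10 µM [1-¹⁴C]octanoate. Octanoate must be activated with ATP inside the peroxisome, so its oxidation reflects ATP supply.
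6. Incubate for one hour at 28°C in sealed vials, which keep labelled CO₂ from escaping.
7. Stop with perchloric acid and collect CO₂ in NaOH overnight. Count the acid-soluble products too, because only part of the oxidized label becomes CO₂.
8. Calculate the rate as (labelled CO₂ + acid-soluble products) / (time × cell number), so that strains can be compared directly.
9. Compare each construct with both controls. A rate near that of untagged Ant1p means the tag is tolerated in this assay. If it is near background while the untagged control works, check expression and targeting, since the tag may disturb either. There is no need to change the carbon source.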